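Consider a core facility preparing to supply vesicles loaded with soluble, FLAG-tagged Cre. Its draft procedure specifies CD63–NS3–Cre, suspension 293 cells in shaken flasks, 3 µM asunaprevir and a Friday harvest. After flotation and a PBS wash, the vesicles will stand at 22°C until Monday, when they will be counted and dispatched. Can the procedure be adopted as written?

The procedure separates packaging from processing, and trusts processing to catch up once its inhibitor is gone. Purification, however, changes more than the drug concentration. A reaction that runs in culture may stop in the purified product, and counting that product will not expose the failure.

In this case the weekend is meant to detach Cre from CD63. For reasons still unexplained, it does not: after inhibited production, nearly all the cargo remains tethered through 72 hours at either 22 or 37°C. Users would receive the wrong form of the protein.

The facility should omit asunaprevir, because the cassette's own pace appears slow enough to accommodate loading before release. It should harvest at 48 hours, isolate at 4°C and freeze at −80°C that Friday. Each batch should be dispatched only after a blot confirms free Cre.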